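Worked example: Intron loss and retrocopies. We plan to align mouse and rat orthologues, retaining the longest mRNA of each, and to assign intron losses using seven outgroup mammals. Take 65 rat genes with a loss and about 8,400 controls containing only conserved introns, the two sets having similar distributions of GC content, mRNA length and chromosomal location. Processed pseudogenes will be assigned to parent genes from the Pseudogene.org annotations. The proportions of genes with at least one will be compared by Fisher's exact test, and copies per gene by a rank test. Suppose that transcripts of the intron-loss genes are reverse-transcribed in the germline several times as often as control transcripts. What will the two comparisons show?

Processed pseudogene annotation was developed largely on mammalian genomes, where LINE-1 machinery inserts reverse-transcribed mRNAs and the copies remain recognisable for millions of years. Using these copies as a record of germline reverse transcription requires active retrotransposition, slow removal of dead copies and identifiable parent genes. The rat has these properties. Rodent sequences decay faster than human ones, but that shortens the record for both gene sets.

The method also relies on recognising that a copy lacks its parent's introns. A gene that had lost every intron could therefore have its copies misclassified, or could itself be a retrocopy. To erase a severalfold difference, this would have to affect much of the set of 65. Mammalian intron losses usually remove one or a few introns from a gene that retains several, so most parents should remain informative. A check of the remaining intron counts would identify exceptions.

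Length could matter too, because short mRNAs more readily yield nearly complete, recognisable copies. A spurious association would require the intron-loss genes to have appreciably shorter transcripts. Their length distribution is similar to that of the controls, so this explanation has little room to operate, and GC content and location are likewise comparable.

As a rough illustration, if 15% of controls have a copy, tripling the rate under a simple Poisson model raises that to about 39%. This means about 25 of the 65 genes, against 10 expected. Uneven rates among genes would narrow the gap, but a large control set leaves a useful margin.

Both comparisons should therefore favour the intron-loss genes: a significantly higher proportion with at least one processed pseudogene, and significantly higher ranks for copies per gene, even if both medians are zero. The two tests reflect largely the same signal, which would support reverse-transcription-mediated intron loss without proving the mechanism.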